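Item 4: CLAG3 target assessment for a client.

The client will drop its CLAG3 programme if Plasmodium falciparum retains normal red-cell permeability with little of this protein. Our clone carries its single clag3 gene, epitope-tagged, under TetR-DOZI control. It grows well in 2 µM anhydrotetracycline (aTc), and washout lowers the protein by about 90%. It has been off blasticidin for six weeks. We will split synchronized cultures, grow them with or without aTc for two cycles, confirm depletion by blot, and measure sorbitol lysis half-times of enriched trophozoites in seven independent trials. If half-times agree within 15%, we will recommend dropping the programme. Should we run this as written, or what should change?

The client's criterion is normal permeability, whereas the experiment measures agreement between two cultures of one engineered clone. These are equivalent only if the culture on aTc is itself normal.

Consider first what separates the arms. A direct effect of aTc on lysis is unlikely to cancel a depletion effect exactly, and the clone grows well in it. Stage differences alter permeability, but synchronization and trophozoite enrichment largely address them. CLAG3 is made in schizonts and delivered at the next invasion, so two cycles allow time for depletion to reach the assayed cells. Seven trials should resolve 15% with a reproducible lysis assay.

Next consider what the arms share. Blasticidin enters through the channel being measured and can select for clag silencing and reduced permeability. Six weeks is about twenty cycles, so substantial recovery is plausible, though unverified. More importantly, both arms carry the tag and an aptamer-modified transcript. The tag could impair function, and aTc need not restore native expression. If the induced clone already has little functional CLAG3, both arms could sit at a reduced permeability sustained by other CLAG paralogues. Removing another 90% would then change almost nothing.

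None of the planned checks would expose this. The blot measures depletion relative to the clone's own starting level, and good growth in rich medium is compatible with substantially reduced channel activity. Seven concordant trials could therefore end the programme for the wrong reason. The unmodified parent supplies the missing definition of normal, at the cost of one more culture per trial.

Add the unmodified parental line, stage-matched, to all seven lysis trials. Recommend dropping the programme only if the confirmed depleted culture's half-time is within 15% of the parent's as well as the aTc-treated culture's. An already impaired baseline is an unproven risk, but it is plausible enough that agreement between the two original arms cannot safely support the decision.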